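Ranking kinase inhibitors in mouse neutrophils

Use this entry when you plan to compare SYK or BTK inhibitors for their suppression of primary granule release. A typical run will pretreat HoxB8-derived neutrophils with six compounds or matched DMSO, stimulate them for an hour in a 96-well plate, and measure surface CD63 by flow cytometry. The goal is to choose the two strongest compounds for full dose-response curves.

1. Plate every compound and the DMSO control both with and without stimulus. Deleting SYK or BTK lowers resting surface CD63 while leaving its fold rise comparable or greater. Inhibitors may or may not do likewise, and a shared DMSO baseline would score any such drop as inhibition.

2. Spin the plate, assay each supernatant for myeloperoxidase (MPO), and stain the corresponding cells for CD63. The marker often follows release, but not always. During *Yersinia pseudotuberculosis* infection, YopH blocks MPO release while CD63-positive cells persist at about half the uninhibited level. The evidence for that gap is limited to separate assays at different bacterial doses, so use shared wells to keep your exposures identical.

3. Calculate stimulated minus unstimulated, and stimulated divided by unstimulated, for each condition and readout. Report both, because a normal fold rise from a low start can mask a smaller absolute increase.

4. Calculate percent inhibition as 100 × [1 − (compound's increase ÷ DMSO increase)]. This puts CD63 and MPO on one scale.

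5. If resting CD63 differs, stain permeabilized cells for total CD63, checking that control cells read well above background. An equal or higher total in treated cells rules out a protein shortage. Retain separate baselines for those compounds. If you include a knockout for comparison, confirm its shift in an independent knockout, since one clone can mislead.

6. Complete three independent experiments so that you can distinguish disagreement from noise. Do not automatically favor MPO, whose superiority for ranking is unproven. It rises only about twofold, against roughly four- to sixfold for CD63 intensity, and could miss residual release.

7. Choose the compounds. Where inhibition agrees between readouts, rank by CD63. Where it differs beyond noise, confirm with a second cargo, such as elastase, and select your two compounds from the cargo results.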